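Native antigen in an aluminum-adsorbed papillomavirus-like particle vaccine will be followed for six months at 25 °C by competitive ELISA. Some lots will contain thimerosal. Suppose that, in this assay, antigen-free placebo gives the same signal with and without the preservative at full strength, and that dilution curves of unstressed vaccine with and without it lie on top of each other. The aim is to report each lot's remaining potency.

All lots will be read against one preservative-free standard. Separate references become worth trying when thimerosal interferes with the readout, and curve shapes cannot be shared when it lowers the maximum and shifts the slope, as it does with adsorbed poliovirus-like particles. Here the unchanged placebo signal and superimposed unstressed curves exclude that problem.

The standard will be run on each plate and fitted with a four-parameter logistic curve. Its plateaus and slope will be applied to every lot, and potency will be reported as 100 × standard EC50/sample EC50.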